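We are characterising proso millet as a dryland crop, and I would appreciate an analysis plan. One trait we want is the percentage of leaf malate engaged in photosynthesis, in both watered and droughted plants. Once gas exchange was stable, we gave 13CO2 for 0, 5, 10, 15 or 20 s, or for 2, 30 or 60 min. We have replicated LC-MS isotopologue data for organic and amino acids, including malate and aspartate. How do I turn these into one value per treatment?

Label reaches photosynthetic malate and aspartate within seconds through their common precursor, oxaloacetate. Over the following minutes it probably spreads into malate with other jobs, while stores stay mostly unlabelled. Even a flat endpoint therefore tells you only the most that could be photosynthetic, and the excess need not be equal in your two treatments.

Analyse each treatment separately.

1. Verify that unlabelled aspartate (m0) decays in a single phase, typically passing below 10–20% within two minutes. Substantial inactive aspartate would inflate your answer.
2. Regress malate m0 (%) on aspartate m0 (%), entering every 0–20 s sample individually.
3. Inspect the residuals, since drought might shift the initial linear window.
4. Subtract the intercept from 100 and give its confidence interval. This is your trait, the share of malate labelled when aspartate is extrapolated to full labelling.

The calculation assumes that active malate keeps up with aspartate, and it reads low otherwise. Support comes from grasses at moderate light and is not consistent between labs. Tabulate the endpoint estimate alongside it for both treatments, because the difference in your millet could be large or slight.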